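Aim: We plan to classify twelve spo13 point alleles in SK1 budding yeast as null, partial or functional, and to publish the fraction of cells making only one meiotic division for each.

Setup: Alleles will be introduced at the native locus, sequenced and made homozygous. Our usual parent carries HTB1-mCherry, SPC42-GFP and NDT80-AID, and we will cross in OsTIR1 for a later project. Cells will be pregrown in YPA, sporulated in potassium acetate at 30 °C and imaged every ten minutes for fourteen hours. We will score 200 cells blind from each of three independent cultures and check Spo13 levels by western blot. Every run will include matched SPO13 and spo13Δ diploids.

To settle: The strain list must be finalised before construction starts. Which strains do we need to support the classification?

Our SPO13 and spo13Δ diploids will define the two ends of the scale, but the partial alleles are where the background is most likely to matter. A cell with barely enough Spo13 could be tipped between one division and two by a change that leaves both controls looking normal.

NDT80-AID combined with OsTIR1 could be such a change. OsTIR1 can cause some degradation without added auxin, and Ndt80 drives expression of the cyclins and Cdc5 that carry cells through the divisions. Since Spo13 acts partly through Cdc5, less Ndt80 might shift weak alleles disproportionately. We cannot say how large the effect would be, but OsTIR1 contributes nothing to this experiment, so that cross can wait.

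But does leaving out OsTIR1 give us normal Ndt80? The degron is still fused to the protein, and a fusion can change abundance or activity without any induced degradation. Sharing it across all strains would help only if it affected every genotype equally. Wild-type cells may have Ndt80 to spare, while in a spo13 mutant the same loss could change the number of divisions. If it restored a second division, we would call a null allele partial, and even our spo13Δ reference would be misplaced. We do not know that this happens, but the degron does nothing for this measurement and is easiest to remove now.

We should restore untagged NDT80 in the parental haploids and build fourteen diploids from them, comprising the twelve homozygous alleles, SPO13 and spo13Δ, all without OsTIR1. HTB1-mCherry and SPC42-GFP stay because we need them for scoring, and we will confirm that the two controls give the expected two divisions and one division under our imaging conditions.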